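**Handout: built-in references**

To measure how much pigment ultraviolet light adds to a mouse's ear, one can compare the exposed face with the shaded one. However, the deeper skin of the shaded face loses melanin, for unknown reasons, so the comparison overstates the gain.

To measure a mouse's liking for sugar, one divides the sucrose solution it drinks by its total intake. An unfamiliar injection can increase water drinking, probably through stress. The score then drops although sugar consumption has hardly altered.

The biology differs, but both results mislead because the yardstick has a response of its own.

**Exercise**

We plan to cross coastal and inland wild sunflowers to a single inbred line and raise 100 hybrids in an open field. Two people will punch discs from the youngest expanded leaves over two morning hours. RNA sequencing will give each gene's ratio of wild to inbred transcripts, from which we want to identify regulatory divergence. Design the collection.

**Solution**

The inbred allele is the yardstick, like the shaded skin or the total intake. The changing morning corresponds to the lamp or the injection. If warming boosts the inbred allele more than the wild one, the ratio falls, and whichever population comes later appears to carry a weaker allele. Other genes could err the opposite way.

There is one useful difference. The lamp and injection come with the treatment, whereas collection time can be separated from ancestry by design.

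Do so, because allelic ratios need not cancel sampling conditions. In maize, 90 minutes of field collection can shift them at more genes than population does, probably through unequal allelic responses. Sunflower needs checking. Grow coastal and inland hybrids as neighbours in randomised blocks, and have each collector alternate between them, logging order and position. Include block, collector and order within collector in the model, and report how many genes follow order. Regard any groups gathered consecutively as confounded.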